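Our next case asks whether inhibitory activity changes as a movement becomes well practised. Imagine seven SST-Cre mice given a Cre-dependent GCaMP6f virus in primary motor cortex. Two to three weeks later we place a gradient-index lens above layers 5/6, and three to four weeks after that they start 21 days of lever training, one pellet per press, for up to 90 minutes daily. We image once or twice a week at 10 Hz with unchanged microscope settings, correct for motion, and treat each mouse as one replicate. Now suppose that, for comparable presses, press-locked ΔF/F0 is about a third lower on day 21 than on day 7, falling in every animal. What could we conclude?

Let's start with what could shrink the signal while the neurons behave just as before. Could we be wearing out the indicator? Between days 7 and 21 we image only a few times, with days in between for the cells to make fresh GCaMP. We also divide by each session's baseline, so losing some indicator lowers ΔF and F0 together. That cancellation is imperfect when F0 includes background light, but even if background made up half of it, we would need to lose about half the indicator to get a one-third fall. A lasting loss that large is unlikely on this schedule.

Could the preparation itself be changing? By day 7 we are six to eight weeks past injection and four to five weeks past lens placement, so the steep rise in expression and most of the healing are behind us. Prolonged overexpression can blunt transients in some cells, but a drop this large within a fortnight in every mouse would probably come with visible signs, such as filled nuclei or a shifting baseline. We can look for those in the existing recordings, and see whether the largest transients outside presses keep their size.

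Now we consider the comparison itself. We have comparable presses, so a simple change in the movement is a poor explanation. Each mouse is its own reference, and seven falls out of seven gives a two-sided sign-test p of about 0.016.

We can reasonably conclude that press-related calcium activity in the imaged deep-layer somatostatin interneurons declines by about a third between days 7 and 21, consistent with these cells being recruited less as the movement becomes well practised. That does not translate directly into a third fewer spikes or less inhibition across the whole cortex, and we would need to manipulate the cells to show that the decline contributes to learning.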